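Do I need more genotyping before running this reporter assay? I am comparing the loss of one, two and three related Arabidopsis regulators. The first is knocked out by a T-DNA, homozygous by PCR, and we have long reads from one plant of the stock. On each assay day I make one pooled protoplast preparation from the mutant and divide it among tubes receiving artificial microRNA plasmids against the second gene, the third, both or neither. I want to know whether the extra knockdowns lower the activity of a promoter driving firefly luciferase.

Your genotyping is enough for that question. Sequencing each background matters when single, double and triple mutants are bred as separate lines. Each founder can then pass on a different rearrangement beside the shared insertion, and the difference gets mistaken for an effect of the added mutation. You divide one cell suspension among all treatments, so whatever the donor plants carry is represented equally in every group. Run it as a standard transient assay.

1. Check viability, count the cells and mix gently while dispensing, so that the tubes receive similar numbers. Assign treatments at random, with about three tubes for each.

2. Give every tube the same amount of firefly reporter and a constitutive Renilla control. Keep total DNA constant with a non-targeting microRNA plasmid, which also serves as your baseline treatment.

3. Incubate all tubes together for the same time. Choose that time in a pilot, since existing protein must decay before a knockdown can affect the reporter.

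4. Verify each knockdown in parallel tubes by RT-qPCR or, preferably, at the protein level. Check transfection efficiency too, because untransfected cells dilute the apparent knockdown.

5. Read both luciferases, subtract the background from untransfected cells and divide firefly by Renilla. Take logs and average the replicate tubes within each day.

6. Repeat with at least three independent preparations. These are your biological replicates.

7. Fit the log ratios with the two knockdowns and their interaction as factors and preparation as a block. Report fold changes with confidence intervals. On this scale, the interaction tests whether the combined effect departs from the product of the separate effects.

8. Confirm any important effect with a second microRNA against the same gene, to guard against off-target silencing.

Describe the result as the effect of those knockdowns in protoplasts of this mutant background.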